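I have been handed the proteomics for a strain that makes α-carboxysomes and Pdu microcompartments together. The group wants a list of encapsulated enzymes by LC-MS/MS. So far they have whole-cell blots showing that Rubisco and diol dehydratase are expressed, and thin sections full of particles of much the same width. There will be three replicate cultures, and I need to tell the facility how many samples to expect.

Ordinarily I would make one particle preparation per culture and digest it, but that would list only what my chosen purification retains. A carboxysome preparation can leave the Pdu population behind, and vice versa, however alike their widths. A sensitive spectrometer cannot identify cargo that I have poured away. Even peptides from both shell families would not reassure me, because shells can mix while cargoes stay largely apart.

I will therefore halve each culture before lysis. One half gets the established carboxysome protocol, with sonication and a sucrose gradient. The other gets the established Pdu protocol, with detergent lysis and differential centrifugation. I will not merge them, since nobody knows what causes the selectivity. That makes six particle samples, each to be searched for both cargoes and assayed for both activities.

This behaviour is known from only one host, so I will book extra runs for single-operon strains purified both ways, which will also reveal carry-over. I will keep the lysates and discarded fractions to trace any absent enzyme.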